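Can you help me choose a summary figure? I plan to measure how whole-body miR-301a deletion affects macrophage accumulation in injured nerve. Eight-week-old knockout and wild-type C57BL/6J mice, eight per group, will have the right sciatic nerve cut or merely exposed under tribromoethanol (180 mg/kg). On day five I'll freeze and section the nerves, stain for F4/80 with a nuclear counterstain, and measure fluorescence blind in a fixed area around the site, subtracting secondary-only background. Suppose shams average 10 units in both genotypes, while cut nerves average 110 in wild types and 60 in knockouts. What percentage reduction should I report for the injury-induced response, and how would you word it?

The injury-induced response is the signal above the matching sham. Wild types rise by 110 − 10 = 100 units and knockouts by 60 − 10 = 50 units, giving a 50% reduction. Comparing the cut nerves directly gives about 45%, but that includes baseline signal unrelated to transection. Subtracting both secondary-only background and sham signal is appropriate, because the first removes nonspecific fluorescence and the second accounts for resident macrophages and surgical exposure.

One possible concern is that fluorescence stops tracking macrophage abundance in crowded tissue. The elevenfold range here fits comfortably within a detector spanning thousands of intensity levels, provided exposure is set on the brightest sections. Any clipping would tend to understate the difference. F4/80 per cell can also vary, but it would have to fall by nearly half to explain the whole result, and the equal shams give no hint of that.

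Another concern is that whole-body deletion could alter chemokine production by Schwann cells or fibroblasts. That could account for much of the effect, and would matter for a claim about macrophages' intrinsic migratory ability. The stated question, however, concerns accumulation after whole-body deletion, and weaker recruitment signals would be one legitimate route to that outcome. Recruitment builds from roughly days two to three and continues over one to two weeks, so day five is a sensible time to measure it, although a delayed response and a lasting deficit could look alike.

The figure to report is 50%. Suitable wording is: "Five days after sciatic nerve transection, the injury-induced increase in F4/80 immunofluorescence was 50% smaller in global miR-301a knockout mice than in wild types (50 versus 100 units above the respective shams), consistent with reduced macrophage accumulation at the injury site."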